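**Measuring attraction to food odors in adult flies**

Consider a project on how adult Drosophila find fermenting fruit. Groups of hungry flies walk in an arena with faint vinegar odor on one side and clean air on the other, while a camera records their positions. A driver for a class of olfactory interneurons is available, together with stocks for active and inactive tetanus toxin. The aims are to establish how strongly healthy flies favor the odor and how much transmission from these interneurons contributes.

Most people would first compare the two toxin genotypes and call the inactive one healthy. However, neurons making an inactive protein are not necessarily unaffected. Inactive toxin can lower a response partway toward the silenced level, making the odor seem less attractive than it is. Indirect toxicity is suspected but unproven, and the effect does not always occur, so it must be checked for each driver, odor and dose.

Measure healthy behavior in flies expressing neither toxin, using UAS-TNT with the driver's empty landing site. Choose the vinegar concentration in these flies. Then test all three genotypes together in matched backgrounds, adding driver-only flies to reveal GAL4 effects. Each arena run supplies one score, (time in odor − time in clean air)/total time. Compare the means using Tukey intervals.

The drop from non-expressing to inactive-toxin flies is loss without synaptobrevin cleavage. The further drop to active-toxin flies reflects synaptic block, provided expression is comparable. Silencing explains the whole deficit only when the first drop is small and tightly estimated and the second is clear.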